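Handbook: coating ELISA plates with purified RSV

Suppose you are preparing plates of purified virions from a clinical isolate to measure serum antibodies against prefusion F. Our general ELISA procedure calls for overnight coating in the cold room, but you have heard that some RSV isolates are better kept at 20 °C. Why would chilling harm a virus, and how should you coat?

Prefusion F is metastable and refolds irreversibly. In a sensitive isolate in suspension, cold makes it lose that conformation: a day at 4 °C removes over half of the prefusion signal and essentially all infectivity, leaving total F unchanged. Whether purified or plate-bound virions respond likewise is unsettled, so coating needs a comparison.

1. Start with fresh material and keep waits short, because refolded F does not recover.
2. Coat wells at 4 °C and 20 °C for the intended time. Include wells briefly coated with untreated virus to supply a baseline.
3. Probe separate wells with AM22, which binds only prefusion F, and palivizumab, which binds both forms. Palivizumab alone would miss a conformational change.
4. Calculate AM22/(AM22 + palivizumab) and divide by the baseline value, so that conditions share a scale.
5. Keep the cold-room procedure if its readings stay near baseline. Damage will appear as falling AM22 with steady palivizumab. On seeing that, first try coating in PBS at 20 °C for one to two hours.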